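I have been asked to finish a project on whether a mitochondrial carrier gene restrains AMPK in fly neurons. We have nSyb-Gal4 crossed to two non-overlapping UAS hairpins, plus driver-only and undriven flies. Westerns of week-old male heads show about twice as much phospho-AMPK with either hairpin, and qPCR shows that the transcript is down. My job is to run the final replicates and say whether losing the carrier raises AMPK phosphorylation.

Every genotype with a raised signal is expressing a hairpin, and none of the controls is. That matters because driving a hairpin in neurons can lift head phospho-AMPK roughly two- to threefold even when it has no fly target. Our doubling could be entirely that. The second hairpin guards against sequence-specific off-targets but could share this effect, and qPCR only tells me the transcript fell. More replicates of these genotypes will not settle it, so I need new crosses.

1. Above all, I will cross nSyb-Gal4 to a GFP or luciferase hairpin, matching background, vector, hairpin type and insertion site where I can. An empty landing site expresses no hairpin and will not do.
2. I will also drive two or three hairpins against genes with no expected AMPK link, to see how much lines vary. The driver-only and undriven flies stay in.
3. I will rear everything together and run it on the same gels, probing phospho-AMPK, total AMPK and tubulin.
4. Using normalized signals, I will divide non-targeting by driver-only to estimate the artifact.
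5. I will divide each knockdown by non-targeting to estimate the carrier's effect, test that contrast directly and report its confidence interval. If the GFP hairpin also doubles the signal, this ratio will be about 1.

Should the knockdowns fall within the spread of the control hairpins, I will have no support for a specific role, though I will not have excluded one. Should they stand clearly above it, I will confirm with a mutant, neuron-specific CRISPR or an RNAi-resistant rescue that keeps the hairpin expressed and UAS copy number matched.

The evidence for this artifact is narrow and its mechanism is unproven, so my threshold must come from our own controls. For today, I am recording the doubling as inconclusive.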